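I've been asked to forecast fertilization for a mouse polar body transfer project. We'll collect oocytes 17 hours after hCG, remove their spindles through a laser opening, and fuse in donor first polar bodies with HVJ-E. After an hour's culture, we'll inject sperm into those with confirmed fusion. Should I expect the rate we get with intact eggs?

Failed fusion comes to mind first, but unfused eggs won't enter the count. What bothers me is that we work on the cells and then assume they're still in their starting state. Cells answer to preparation as readily as to experiments. Withdrawing serum to quieten a receptor assay can erase the self-stimulation being sought, probably because the cells' own growth factor falls.

Our equivalent is spindle removal plus fusion, and the state we need to preserve is meiotic arrest. If that slips, fertilization will come out low, and I might wrongly fault the polar body chromosomes.

Spindle transfer can activate mouse eggs even with HVJ-E, so meiosis restarts during recovery. Injecting beforehand can keep fertilization near normal, though labs' experiences are mixed and I can only suspect the same for polar bodies. I won't promise a rate yet. I'll stain some eggs for tubulin and DNA just before injection, and run both orders beside age-matched, injection-only controls. Injection-first eggs will go directly into 2.5 µM cytochalasin B for 5–10 minutes, followed by spindle removal, prompt fusion and thorough washing.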